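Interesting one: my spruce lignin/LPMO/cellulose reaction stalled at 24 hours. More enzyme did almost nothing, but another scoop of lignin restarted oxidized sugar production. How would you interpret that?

Most likely the lignin ran out of accessible reducing groups. Only a small fraction reacts readily, probably soluble phenolics that the solid replenishes poorly, and it both reduces the copper and generates the peroxide the LPMO uses. The restart shows that active enzyme and usable cellulose were still there.

To see which role ran out, split a stalled reaction and add 50 µM hydrogen peroxide, 1 mM ascorbate, fresh lignin or buffer, then measure after one and four hours. If peroxide alone restarts it, peroxide supply was limiting. If only ascorbate and lignin work, reducing power was. Include a fresh lignin blank to exclude leached peaks.

For longer runs, feed small lignin portions every 8 to 12 hours, or small peroxide doses if those worked. Go gently, because excess peroxide inactivates the enzyme and accumulating lignin adsorbs it. Add the lignin dry and unwashed, since washing or long warm soaking may weaken it. That varies between systems, so test any slurry stock against dry powder first.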